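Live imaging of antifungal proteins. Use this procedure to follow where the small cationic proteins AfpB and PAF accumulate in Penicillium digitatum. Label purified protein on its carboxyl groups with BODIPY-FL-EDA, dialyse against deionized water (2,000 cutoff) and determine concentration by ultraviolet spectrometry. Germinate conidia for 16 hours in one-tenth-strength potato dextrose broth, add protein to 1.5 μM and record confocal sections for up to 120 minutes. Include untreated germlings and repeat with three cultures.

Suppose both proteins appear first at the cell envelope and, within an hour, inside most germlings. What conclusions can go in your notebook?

The first thing I would weigh is whether the label changes the proteins. Coupling BODIPY-FL-EDA to a carboxyl group removes a negative charge and adds a small hydrophobic group, which could strengthen envelope binding or shift potency. To overturn a qualitative localisation, though, it would have to create a binding and entry behaviour that the native proteins lack. These are already cationic, compact, disulfide-stabilised proteins, and the coupling leaves their lysines intact, so modest labelling is much more likely to alter rates than destination. A growth inhibition comparison with unlabelled protein would be a useful check before making quantitative claims.

Free dye could also give an intracellular signal, but it is well below the dialysis cutoff while the proteins, at roughly 6 kDa, are retained. Thorough dialysis should leave little, and an envelope signal that precedes the internal one fits protein binding. Your untreated germlings cover autofluorescence, and confocal sections distinguish the interior from the surface.

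You can therefore record that, at 1.5 μM in one-tenth-strength potato dextrose broth, labelled AfpB and PAF first associate with the envelope of P. digitatum germlings and reach the interior of most within an hour. Add the fraction of positive germlings and the timing for each culture. The sequence is consistent with surface binding followed by internalisation. It does not distinguish wall from plasma membrane binding, show whether entry is active or follows membrane damage, or establish that entry causes growth inhibition.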